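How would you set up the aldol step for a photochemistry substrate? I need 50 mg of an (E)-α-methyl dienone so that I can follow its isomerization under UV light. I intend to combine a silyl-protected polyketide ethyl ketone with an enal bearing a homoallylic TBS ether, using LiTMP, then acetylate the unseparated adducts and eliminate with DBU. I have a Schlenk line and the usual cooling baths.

The obvious fear with so much base is elimination onward to a triene, but your homoallylic substituent is a TBS ether, which stays put.

The less obvious issue is the word "unseparated". Skipping a separation saves work, but if the isomers in a mixture have different product preferences, the conditions that produced them still govern what you get. For you, a warm enolization would probably shift the aldol diastereomers and put Z dienone in the sample before the lamp is ever on. You would lose material removing it, or might count it as photoproduct. About 25% Z is a fair planning estimate, though that figure belongs to a saturated aldehyde and may differ for your enal.

Set the geometry by keeping the enolate cold, since DBU won't necessarily funnel everything to E. Selectivity suffers above −30 °C, so leave the ice bath out of this step. Use 2 equivalents of LiTMP in THF at −78 °C for 30 minutes, followed by 20 minutes at −50 °C, measured inside the flask. Recool to −78 °C, add 1.5 equivalents of enal, and quench with bicarbonate after 2 hours. This cold procedure does work with an enal. After elimination, record your starting ratio from the β-vinyl signals, with E near δ 7.0.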